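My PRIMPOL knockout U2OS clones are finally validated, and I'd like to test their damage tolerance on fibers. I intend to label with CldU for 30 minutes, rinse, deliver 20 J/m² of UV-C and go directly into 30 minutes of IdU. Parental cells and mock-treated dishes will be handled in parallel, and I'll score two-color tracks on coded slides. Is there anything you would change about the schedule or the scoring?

Keep both as planned. A delay before IdU is useful when a compound such as illudin S has to be metabolized and its effect builds for hours afterward. Your UV-C creates lesions during the exposure itself, so forks can encounter them from the start of the second pulse.

Run the labels consecutively and calculate IdU/CldU for every continuous two-color track. Mock-treated ratios should sit near one. If irradiation lowers the ratio further in the knockouts than in parental cells across independent experiments, that supports a tolerance defect.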